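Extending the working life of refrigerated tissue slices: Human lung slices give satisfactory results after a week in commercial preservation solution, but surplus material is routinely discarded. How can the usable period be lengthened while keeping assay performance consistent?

The most practical approach is to extend cold storage to about two weeks, validate it for each assay, and cryopreserve anything needed later. Human lung slices can remain viable for two to four weeks in TiProtec, an iron chelator-containing solution, but specialized functions may decline before viability does.

- Store surplus slices promptly after cutting, in preservation solution. Ordinary culture medium protects poorly against cold injury.
- Complete TiProtec suits storage for up to two weeks. For three to four weeks, omit its chelators (deferoxamine and LK 614), which can by then reduce metabolic activity without changing live/dead staining. This may depend on how you rewarm, so compare both versions by function.
- Keep slices submerged in sterile, closed containers at a monitored 4 °C, away from spots that freeze. Pack each experiment separately so the remainder stays cold.
- Standardize recovery by washing and culturing overnight at 37 °C before testing.
- Compare days 0, 7, 14, 21 and 28 in at least three donors, matching slice dimensions and using four to six slices per point.
- Set acceptance limits beforehand, such as 80% of fresh ATP and a preserved response in the intended assay. Test through the full culture period, because rewarming injury can appear late.

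Use the last time point at which all donors pass, and always match treated and control slices for storage age.

For months of storage, freeze fresh slices in medium containing 10% DMSO at about 1 °C per minute, keep them in liquid nitrogen vapor and thaw rapidly. Expect some functional loss, and validate them separately.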